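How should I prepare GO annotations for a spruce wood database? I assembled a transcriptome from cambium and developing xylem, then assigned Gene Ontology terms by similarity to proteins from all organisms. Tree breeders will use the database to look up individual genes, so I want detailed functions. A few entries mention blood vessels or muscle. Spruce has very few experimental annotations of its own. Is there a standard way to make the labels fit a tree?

Let the experimental record for all green plants define what is permitted. Spruce alone would miss common functions, whereas the whole clade gives you roughly ten thousand terms.

It is tempting to strip out everything that falls under or regulates a non-plant term. However, vasculature development has been restricted to vertebrates while plant curators use regulation of vasculature development, which is a label your breeders would want.

Take the experimentally supported terms, include those constrained to plants, and climb to the roots of the ontology, tracking the source of each ancestor. Treat constraint violations as questions to settle one at a time. A real plant process stays, but an apparent computational guess with a manual evidence code goes. Afterward, recalculate the ancestors.

For any spruce prediction outside this set, follow every route upward and stop at the first permitted term. Show these replacements as tentative and store the original.

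Circulatory system development may slip in as an ancestor. Following only "is a" and "part of" links, or hiding such ancestors from display, is reasonable but untested, so trace any animal labels that remain.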